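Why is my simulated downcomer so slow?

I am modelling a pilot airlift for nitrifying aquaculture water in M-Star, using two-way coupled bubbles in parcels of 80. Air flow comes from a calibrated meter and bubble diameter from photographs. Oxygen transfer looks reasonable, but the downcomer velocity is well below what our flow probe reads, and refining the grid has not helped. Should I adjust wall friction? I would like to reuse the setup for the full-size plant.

Leave the walls alone for now, because your liquid is probably receiving only a small part of the bubbles' force. The solver multiplies one bubble's force by N^n, where N is the number per parcel and n is the third-law coupling exponent. M-Star has shipped with n = 0.5, which makes 80 bubbles act like nine, however accurate your gas inputs are. That typically removes half the circulation or a little more. Gas then stays in longer and provides extra area, keeping kLa believable.

First, confirm the value in your version and set n = 1. This is the main fix, and in a pilot vessel it should bring back the velocities of individual tracking. Smaller parcels alone will not do it, as even N = 10 leaves you about a third low.

Second, make parcels as small as you can afford. Around 50 usually buys a severalfold speedup. Bigger ones offer diminishing savings and increasingly underestimate kLa under full coupling.

Third, run N = 1, on a smaller geometry if you must, and compare it with parcels in that same geometry. Time-averaged velocity, holdup and kLa each have to agree.

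Fourth, inspect the runs for an unstable free surface or gas fractions exceeding one in any cell. At plant scale, n = 1 can overload individual cells. Backing off to 0.9 may help, but only N^(n−1) of the force gets through, about 60% with parcels of 150.

Fifth, if you do back off, repeat the run at several parcel sizes and fit U = U₁N^β to the mean velocities. On a plot of ln U against ln N, the intercept is ln U₁, giving your individual-bubble estimate. Refit for each reactor and exponent, and expect a loose extrapolation.

Finally, check your chosen N and n against both probe velocities and measured holdup. A lower exponent may imitate swarm effects in large, heavily gassed tanks, but the evidence is thin, and matching one mixing time would not validate local flow.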